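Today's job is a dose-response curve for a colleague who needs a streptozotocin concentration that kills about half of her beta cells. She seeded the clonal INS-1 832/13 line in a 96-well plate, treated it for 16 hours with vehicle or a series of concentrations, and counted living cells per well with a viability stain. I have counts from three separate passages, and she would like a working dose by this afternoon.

These counts arise from every living cell in a well, whatever its type. With intact islets that would worry me, because a modest rise in streptozotocin can kill the non-beta cells too, and I would need separate survival estimates. Her wells contain a clonal beta-cell line, though, so there is no second population to confuse with the first. The ordinary analysis is right. I will divide each live count by its passage's vehicle mean, fit survival against concentration, and give her the dose at 50% survival, with its spread across passages.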